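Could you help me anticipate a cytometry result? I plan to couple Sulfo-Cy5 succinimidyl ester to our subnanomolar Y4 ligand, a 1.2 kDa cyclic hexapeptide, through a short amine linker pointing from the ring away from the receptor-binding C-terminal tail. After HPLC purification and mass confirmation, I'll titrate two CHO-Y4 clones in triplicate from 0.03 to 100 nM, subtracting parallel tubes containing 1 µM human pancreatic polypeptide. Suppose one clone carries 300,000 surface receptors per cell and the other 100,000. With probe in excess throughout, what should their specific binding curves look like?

Sulfo-Cy5 adds roughly 0.6 to 0.7 kDa, about half the mass of your peptide, so the attachment site deserves a look. A dye on the C-terminal tail could readily spoil binding, because that tail reaches into the receptor pocket. Your linker points away from it, which should leave the dye facing solvent. You also have room for some loss of affinity: even a tenfold weakening from, say, 0.5 to 5 nM would give about 95% occupancy at 100 nM. It would take something approaching a hundredfold loss to put the plateau well out of reach, which is unlikely with this design. Any shift would also be the same in both clones, since they carry the same receptor.

You should therefore see two saturable curves of the same shape, with the 300,000-receptor clone reaching a plateau about three times as high as the 100,000-receptor clone. Specific binding follows Bmax × [probe]/(Kd + [probe]), giving hyperbolas on a linear concentration axis and sigmoids on a logarithmic one.

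With probe in excess, receptor number sets the height without moving the midpoint. Both curves should reach half their maximum at the same concentration, the conjugate's Kd, probably in the subnanomolar to low nanomolar range. The roughly 3:1 ratio should hold wherever the signal is clear of background, and the curves should overlap when each is scaled to its own plateau.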